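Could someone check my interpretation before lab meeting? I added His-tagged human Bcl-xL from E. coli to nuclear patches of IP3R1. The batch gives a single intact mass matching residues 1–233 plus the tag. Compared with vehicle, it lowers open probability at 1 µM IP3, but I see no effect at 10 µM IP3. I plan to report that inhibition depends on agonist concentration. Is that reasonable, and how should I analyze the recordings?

Calculate one open probability per recording, and compare Bcl-xL with its matched vehicle at each IP3 concentration. Treat independent nuclei as your replicates, since thousands of openings from one patch still describe only one patch. Plot every value, give both differences with confidence intervals, and test the interaction between treatment and IP3. A significant effect in one condition and a nonsignificant one in the other does not itself show that they differ.

A missing Bcl-xL effect can be misleading when the protein lacks its C-terminal membrane anchor, either by design or through clipping in bacteria. Such protein can fold normally and still fail to inhibit. Your mass shows that the whole chain is present, so that explanation does not apply and you have no reason to remake it.

Go ahead with your interpretation if the analysis supports it. Strong IP3 stimulation is expected to override this inhibition. State the construct, protein concentration, free calcium and ATP, and keep the claim to IP3R1 under the conditions you recorded.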